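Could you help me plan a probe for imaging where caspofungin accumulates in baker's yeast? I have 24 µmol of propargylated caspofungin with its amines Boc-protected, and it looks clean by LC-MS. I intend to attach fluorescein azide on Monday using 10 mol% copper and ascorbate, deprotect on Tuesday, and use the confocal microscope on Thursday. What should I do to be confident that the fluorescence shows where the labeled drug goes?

Your images depend most on Monday's coupling, so add 2,2′-bipyridine to it from the start. Caspofungin binds metals, and Boc protection leaves its clustered hydroxyls and amides available. With ten peptides per copper, they may sequester the catalyst and leave you with no probe at all.

1. Dissolve 8 µmol of protected alkyne and 16 µmol of azide in 1 mL of DMF under argon, keeping the remaining peptide in reserve.
2. Premix 1.6 µmol each of copper(I) iodide and bipyridine, and add them with 3.2 µmol of sodium ascorbate. These loadings are starting guesses.
3. Run LC-MS after two hours at room temperature. Warm to 60°C if conversion is slow.
4. Before purifying, confirm alkyne loss and a new peptide peak with fluorescein absorbance. Its singly and doubly charged ions should correspond to the summed masses of alkyne and azide.
5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
6. Deprotect in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.
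7. Verify the final mass and the absence of free dye. Image alongside untreated and dye-only cells, and check that the probe still inhibits yeast growth.

The evidence for this fix is thin, sequestration is only inferred, and results differ between laboratories. Check it on small portions with and without bipyridine before Monday.

If the coupling stalls, react the dye with a simple alkyne, both with and without your peptide. Inhibition by the peptide suggests trapped copper, so try more copper-ligand complex, THPTA or TBTA. Failure in both vials suggests bad reagents or oxygen. Keep Thursday's booking provisional until you have seen the product mass.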